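Chromatin immunoprecipitation is meant to tell me how well a protein occupies chromosomes. But if that protein comes from an inducible gene, destroying the cofactors CBP and p300 can increase its production. The surplus possibly covers up weaker binding, and I might call the cofactors unnecessary.

Feeding cells labelled fatty acid is meant to track the enzyme ACAT as it recovers from inhibition. Meanwhile its other substrate, cholesterol, has built up, so the label overshoots. In both cases I would be treating some contributor to the signal as constant when my own treatment had moved it.

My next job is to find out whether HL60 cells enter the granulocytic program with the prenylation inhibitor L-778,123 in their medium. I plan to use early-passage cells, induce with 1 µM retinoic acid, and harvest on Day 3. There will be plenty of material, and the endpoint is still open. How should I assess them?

What would I be assuming constant? With surface CD11b, it would be the passage of new protein to the membrane, my counterpart to protein supply or cholesterol. Slow that passage and an induced cell looks uninduced. This probably explains why continuous L-778,123 depresses staining in differentiating HL60 cells. It also nearly abolishes nuclear lobes, which I couldn't have deduced from my reading. I would have two persuasive votes for a nonexistent block.

I can't equalise transport between arms, so I'll bypass it with RT-qPCR for ITGAM, ITGB2 and JAML. I'll accept differentiation if they climb well above untreated and inhibitor-only levels and track retinoic acid plus vehicle. For confirmation, I'll wash duplicates of both induced arms at 24 hours. That pulse suffices at 5 µM, but at my dose I must check that the washed vehicle arm differentiates, and otherwise return retinoic acid to both. I'll then look for surface markers and respiratory burst, expecting the nuclei to remain round.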